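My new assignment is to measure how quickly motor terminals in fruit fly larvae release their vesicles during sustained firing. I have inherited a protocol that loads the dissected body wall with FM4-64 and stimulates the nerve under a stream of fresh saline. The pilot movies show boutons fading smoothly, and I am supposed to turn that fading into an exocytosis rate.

Fading counts fusions only if dye escapes before the membrane is retrieved. FM4-64 lets go slowly, and perfusion removes only what has dissolved, so I could underestimate release. I will record again with about 1 mM Advasep-7, a cyclodextrin scavenger, flowing through the wash, the baseline and, crucially, the whole train. Then I will try the faster-dissociating FM2-10, also with scavenger. If it fades faster, I must improve clearance before quoting rates. Evidence varies between labs, and hippocampal findings may not transfer to larvae, so I need that comparison here.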